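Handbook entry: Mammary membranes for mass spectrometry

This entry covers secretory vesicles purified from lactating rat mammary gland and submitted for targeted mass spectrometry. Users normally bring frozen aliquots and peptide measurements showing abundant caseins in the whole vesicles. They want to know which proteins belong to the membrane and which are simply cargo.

Customary stripping with pH 11.2 carbonate leaves cargo in these vesicles, even with saponin, DTT and 1 M KCl. Some floats with membranes, so its peptides get misassigned.

1. Extract for 30 minutes at 4°C in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin, to open vesicles and dissociate casein micelles.
2. Pellet, wash and float the membranes to remove released cargo.
3. Confirm loss of β-casein and luminal protein disulfide isomerase, because support for this buffer is only qualitative.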